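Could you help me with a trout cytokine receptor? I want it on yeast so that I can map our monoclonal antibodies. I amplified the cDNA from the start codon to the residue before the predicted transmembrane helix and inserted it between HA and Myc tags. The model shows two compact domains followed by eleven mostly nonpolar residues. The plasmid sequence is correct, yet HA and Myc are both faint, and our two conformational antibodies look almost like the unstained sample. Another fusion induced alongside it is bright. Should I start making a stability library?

Hold off on the library until you have tested the ends of your insert. Starting at the start codon retained the native signal peptide, and stopping at the helix retained a hydrophobic stretch that appears to lie outside the fold. Either can depress both tags and conformational binding, probably because the entire fusion aggregates and is held inside the cell. Your present data therefore cannot show that the fold is at fault. This lesson comes from one mammalian protein, so it needs testing in yours.

1. Choose boundaries around the two domains, looking at exon junctions for candidate cuts. Keep all structural cysteines, and do not remove the eleven residues if they prove to be part of the fold or of an epitope you need.

2. Make three constructs to accompany the original: one without the signal peptide, one without the tail, and one without either. Your vector supplies the leader.

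3. Induce all four on three independent occasions. Stain for HA, for Myc and with both antibodies. Set voltages on your bright fusion, expecting the untrimmed construct to stay faint.

4. For each stain, calculate the construct's geometric mean fluorescence divided by that of the fully trimmed version. A drop in both tags means poorer display, and a steeper drop in antibody binding suggests poorer folding as well. Losing just the C-terminal tag points to truncation.

5. Heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them and stain. Binding should fall if the antibodies report folding.

6. Continue with the construct that gives the best conformational binding and display.

7. If the tags recover but binding remains poor, mutagenize the trimmed gene at about three nucleotide changes per copy and sort for binding relative to display. Validate hits with an antibody left out of the sorting, a heat denaturation curve and size-exclusion chromatography of soluble protein.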